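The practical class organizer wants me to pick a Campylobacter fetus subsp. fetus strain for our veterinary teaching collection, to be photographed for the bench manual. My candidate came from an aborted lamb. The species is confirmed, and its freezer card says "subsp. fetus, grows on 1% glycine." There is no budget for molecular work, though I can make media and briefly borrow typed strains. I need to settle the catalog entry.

I must see clear growth above 1.1% glycine before accepting that name. Venerealis strains, intermedius included, can manage anything up to that level, so the card fits either subspecies, and coming from a sheep is only a hint. I'll compare growth at 0, 10, 11, 12, 13 and 15 g/L of finished medium, blood included. Growth at 12 g/L or more earns the entry "presumptive subsp. fetus." Since the threshold is only lightly tested, I'll borrow genotyped fetus, venerealis and intermedius strains and check that fetus alone passes it.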